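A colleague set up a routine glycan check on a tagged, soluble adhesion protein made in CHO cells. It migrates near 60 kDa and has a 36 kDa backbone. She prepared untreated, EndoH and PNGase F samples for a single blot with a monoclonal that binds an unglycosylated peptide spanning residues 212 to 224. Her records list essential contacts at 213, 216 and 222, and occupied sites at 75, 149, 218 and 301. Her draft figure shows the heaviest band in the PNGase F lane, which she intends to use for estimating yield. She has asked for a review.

Plan for a faint or blank PNGase F lane, and do not base the yield on it until this antibody has been shown to bind the digested protein. The glycan at 218 lies among the contacts. In removing it, PNGase F converts asparagine to aspartate, placing a negative charge within the epitope. Binding to the unglycosylated peptide offers no assurance, because that peptide still contains asparagine. Nor does the absence of 218 from the contact list, since a charge can disturb neighboring contacts.

Revise the work as follows.

1. Mark every glycosylation site within or beside residues 212 to 224 on the epitope map.
2. Replace the heavy band with a dashed box at 36 kDa, captioned to say that protein is present but may escape detection.
3. Predict the EndoH lane on its own terms. This enzyme leaves the asparagine with one sugar attached, so binding may survive. Mostly complex glycans will shift little, whereas mixed glycans can smear toward backbone size. Check which applies to this CHO line.
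4. Stain a gel of the same digests for total protein, and probe a duplicate blot for the tag. Include an enzyme-only lane, because PNGase F runs near 35 kDa and could be mistaken for the product.
5. Read any blank against those controls. A stained product with a positive tag blot means that recognition was lost. If both blots are empty, check transfer. If the stained product is missing too, suspect protein loss.
6. If the cause matters, compare binding to synthetic epitope peptides with asparagine or aspartate at 218.

This warning rests on very limited evidence, and the charge mechanism is plausible but untested. Some antibodies do bind better after digestion. The controls will show how hers behaves, and meanwhile she can estimate yield from the stained, untreated sample against suitable standards.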